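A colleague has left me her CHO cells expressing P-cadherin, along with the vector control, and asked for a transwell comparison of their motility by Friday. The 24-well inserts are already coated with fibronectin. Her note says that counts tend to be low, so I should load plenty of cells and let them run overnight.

Loading plenty worries me, because P-cadherin cells packed together for hours could tether each other above the pores. That might even flip the apparent effect. I'll use 2 × 10⁴ per insert and take the earliest countable time at which both lines still look mostly single before swabbing. Extra inserts and whole-membrane counts can make up the numbers. I can't be sure crowding matters in CHO cells, so I'll fix a 2 × 10⁵ set at the same moment. Should the P-cadherin-to-vector ratios differ, she gets both, with the sparse one marked as the better motility estimate.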